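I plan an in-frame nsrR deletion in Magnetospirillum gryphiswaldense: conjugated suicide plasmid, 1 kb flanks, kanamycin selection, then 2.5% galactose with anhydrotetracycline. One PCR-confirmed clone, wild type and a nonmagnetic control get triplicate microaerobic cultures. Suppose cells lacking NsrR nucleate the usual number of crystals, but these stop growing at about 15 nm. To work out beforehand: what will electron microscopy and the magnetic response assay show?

The magnetic response assay measures changes in light scattering as a field turns the cells. Mature magnetite crystals, roughly 35–40 nm across, hold stable moments. At 15 nm they have less than a tenth of that volume and are superparamagnetic, giving little turning force.

Could the clone carry an unrelated magnetosome mutation? These arise spontaneously in this species, but normally affect a small minority of clones from a fresh magnetic stock, and galactose counterselection does not target them. That leaves the prediction unchanged.

Microscopy should show the usual number of crystals, all about 15 nm or smaller. The magnetic response should be far below wild type, near the nonmagnetic control.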